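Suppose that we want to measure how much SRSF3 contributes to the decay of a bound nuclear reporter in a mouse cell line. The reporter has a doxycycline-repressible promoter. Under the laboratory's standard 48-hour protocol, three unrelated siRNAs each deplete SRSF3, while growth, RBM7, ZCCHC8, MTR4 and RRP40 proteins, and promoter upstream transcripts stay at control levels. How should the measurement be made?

Off-target silencing is the familiar worry, but three unrelated siRNAs are available to expose it. A subtler issue is that withdrawing one protein can pull down others, whose work is then mistaken for its own. In HeLa cells, SRSF3 knockdown lowers the exosome adaptor NEXT, so a bound transcript may persist simply because less machinery is available.

That explanation requires the machinery to decline. Under this protocol, all three NEXT subunits remain at normal levels, and so do the promoter upstream transcripts that they help destroy. An ordinary knockdown is therefore suitable.

Transfect each siRNA separately alongside a nontargeting control, and confirm SRSF3 depletion as usual. At 48 hours, add doxycycline, collect a time course of nuclear and cytoplasmic RNA, and compare the fitted half-lives across independent transfections.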